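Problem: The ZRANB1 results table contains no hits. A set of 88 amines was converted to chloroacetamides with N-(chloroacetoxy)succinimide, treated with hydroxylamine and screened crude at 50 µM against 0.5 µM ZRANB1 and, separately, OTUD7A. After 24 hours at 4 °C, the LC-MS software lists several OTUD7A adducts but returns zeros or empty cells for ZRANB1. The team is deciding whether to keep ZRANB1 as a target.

Reporting that nothing binds could mistake missing protein signal for missing labelling. Hydroxylamine can wipe out ZRANB1's spectrum while leaving OTUD7A readable.

Inspect absolute intensities, then repeat the incubation using DMSO, hydroxylamine by itself, and amine-free mixtures both quenched and untreated. If the loss follows hydroxylamine, rescreen without it, provided the untreated blank leaves ZRANB1 mostly unmodified. Otherwise, for heavy ester background, cut the ester or purify. Read the new plate against reagent-only wells, disqualify compounds giving multiple adducts, and believe a hit only once the purified compound reproduces it.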